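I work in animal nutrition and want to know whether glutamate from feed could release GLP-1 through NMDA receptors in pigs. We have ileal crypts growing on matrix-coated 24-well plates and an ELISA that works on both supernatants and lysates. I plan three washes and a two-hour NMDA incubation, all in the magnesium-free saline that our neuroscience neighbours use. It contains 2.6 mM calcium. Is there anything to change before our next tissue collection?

Put 1.2 mM MgCl₂ into the washes and, by default, the incubation. Omitting it unblocks NMDA receptors, but established crypts can quickly lift off the plate. The likely reason is that integrins need Mg²⁺ to grip matrix, and your calcium is a poor substitute.

Crypts lost in washing cost you signal. Those lost during incubation are missing from the lysate, which inflates 100 × supernatant / (supernatant + lysate).

If you want less magnesium during stimulation, take spare wells through the whole procedure at 1.2, 0.6, 0.3 and 0.1 mM. Count attached crypts in the same fields before and after, and measure LDH leakage, basal release and the forskolin/IBMX response. Use the lowest level that behaves like 1.2 mM. This pilot matters because the warning rests on one laboratory's unquantified observation, and no safe threshold has been established for pig crypts.

Include 10 µM glycine as co-agonist, spin the supernatants, and inspect attachment on every run. Magnesium leaves most channels blocked at rest, so a flat response would not rule out functional receptors.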